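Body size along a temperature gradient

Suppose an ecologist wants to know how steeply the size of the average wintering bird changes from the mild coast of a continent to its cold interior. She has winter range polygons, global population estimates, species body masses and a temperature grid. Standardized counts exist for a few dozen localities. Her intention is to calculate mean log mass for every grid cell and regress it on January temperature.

The temperature coefficient inherits any systematic error in the cell means, so the choice of weights comes first. She should list the S species whose winter ranges and elevation limits include each cell, and calculate Σlog(mass)/S.

Because the question concerns individuals, weighting by population divided by range area seems more appropriate. That ratio, however, assigns a species one density everywhere. A few globally numerous birds can then control the mean even where they are scarce. Equal weights usually do as well or better, because local abundance is often almost unrelated to mass, leaving little bias to correct.

Before fitting temperature, she should check that relationship within the counted localities. She should also regress mapped means on observed means, Σn·log(mass)/Σn, where n is the effort-corrected count, and compare R² and slope under both weightings on identical species. Slope matters especially here, and population weights can improve it for mass even while worsening fit. Mapped gradients may be less than half as steep as real ones, so her coefficient will probably understate the change. Evidence beyond North American winters is thin, which makes this local check necessary.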